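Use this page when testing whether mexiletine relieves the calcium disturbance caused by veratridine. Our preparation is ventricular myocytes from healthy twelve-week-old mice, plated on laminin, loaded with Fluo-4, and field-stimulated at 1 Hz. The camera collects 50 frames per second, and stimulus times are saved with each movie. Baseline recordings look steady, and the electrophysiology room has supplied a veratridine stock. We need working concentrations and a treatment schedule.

1. Select cells without unpaced events, so that later events reflect treatment.

2. Begin at 20 nmol/L veratridine, expecting extra transients within minutes. Micromolar voltage-clamp doses can overshoot a hundredfold or more and cause irreversible overload. Intact cells probably amplify slight channel modification by gaining sodium, and hence calcium, with each beat.

3. Titrate against the unpaced event count, because evidence for this starting dose is thin. Reduce it if hypercontracture develops, and increase it gradually if beating stays regular. Cells must survive the whole schedule with events continuing.

4. Record baseline, veratridine, veratridine plus mexiletine (try 10 µmol/L), and veratridine again. Give each treatment over two minutes to settle. Returning events argue against rundown.

5. Count peaks unmatched to stimuli throughout each final 50 seconds, since averaging transients hides them. Suppression equals 1 − (mean count with both drugs)/(mean count with veratridine alone).

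6. Check that 10 µmol/L ranolazine reduces events, and test mexiletine alone on normal transients. Claiming selective late current block requires separate measurements of late current, peak current, and sodium/calcium exchange.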